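To make alcohols from acids, engineers give microbes an enzyme that first produces an aldehyde. A much slower version can outperform a fast one in the fermenter, possibly because less of this damaging intermediate collects. More generally, the strongest push need not give the most product.

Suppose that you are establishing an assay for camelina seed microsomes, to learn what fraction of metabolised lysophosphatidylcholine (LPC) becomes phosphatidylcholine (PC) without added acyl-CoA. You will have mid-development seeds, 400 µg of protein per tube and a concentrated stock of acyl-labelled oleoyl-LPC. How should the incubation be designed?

How hard to feed the reaction is still open, and the maximum may overshoot. Substrate dose takes the place of enzyme speed, and PC that of the alcohol, although no toxic intermediate is implied. In safflower, excess LPC can yield mostly free fatty acid. This is poorly documented and unexplained, but it could make camelina's PC fraction look falsely small, so dose to match the endogenous pool.

1. Measure LPC per tube, E, by thin-layer and gas chromatography. Safflower has about 14 nmol/mg.
2. Add A nmol, at or slightly below E, and follow for 15 minutes at 30 °C.
3. Compare 0.5, 1, 2 and 5 times E.
4. Count PC plus its probable derivative, diacylglycerol, against fatty acid.
5. For absolute amounts, multiply stock specific activity by A/(A + E).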